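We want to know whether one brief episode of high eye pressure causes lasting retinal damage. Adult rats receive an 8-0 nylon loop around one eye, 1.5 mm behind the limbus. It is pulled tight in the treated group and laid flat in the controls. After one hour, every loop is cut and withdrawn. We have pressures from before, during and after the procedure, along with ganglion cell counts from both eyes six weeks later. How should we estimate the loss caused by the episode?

Start with what determines the final count. Each retina begins with some density of ganglion cells, D. Over six weeks, a fraction a survives ordinary aging. Anesthesia, needle passes and contact with nylon leave a further fraction s, and constriction leaves a fraction p. Treating these effects as multiplicative, the expected densities are D × a × s × p in treated eyes and D × a × s in controls. Their ratio is p, provided that the controls suffer no pressure injury of their own.

That condition can fail when a flat loop stays on a rat's eye. The loop appears to tighten, and pressure can roughly double within three to five weeks despite a normal reading at surgery. Controls then acquire their own loss factor, pushing the ratio toward one. This is why retained shams need visible gaps above the conjunctiva and weekly pressure checks.

Here, every loop came out after an hour. The rats lived six more weeks, but nothing remained on the eye to tighten. The flat loop is a suitable control, and the ordinary calculation holds.

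1. Confirm from the recorded pressures that treated eyes rose during the hour, controls stayed near baseline, and pressure settled after removal.
2. Average the counted fields within each retina, using matching retinal locations, to obtain one density per eye.
3. Calculate the mean operated-eye density for treated rats, T, and for control rats, C. Each animal contributes one value.
4. Estimate the percentage loss as 100 × (1 − T/C).
5. Obtain a 95% confidence interval by resampling rats within each group, recalculating the loss, and taking the 2.5th and 97.5th percentiles.
6. Summarize the unoperated eyes separately, and report any exclusions.

The result estimates the loss caused by an hour of constriction, beyond that caused by placing and removing the thread.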